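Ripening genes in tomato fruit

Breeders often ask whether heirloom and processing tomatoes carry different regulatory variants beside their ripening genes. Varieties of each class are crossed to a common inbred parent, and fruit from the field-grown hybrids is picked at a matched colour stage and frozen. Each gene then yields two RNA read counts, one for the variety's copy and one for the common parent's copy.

Dividing these counts removes only influences that affect both copies equally. Sun and heat may favour one copy as picking proceeds, even in stage-matched fruit. In leaves, such drift can affect more genes than ancestry within ninety minutes. Its size in fruit needs checking.

Therefore pick the classes alternately and note the order. Model each log2 ratio, weighted by precision, as class + block + picker + a cubic of order within picker, and report how many genes follow order. Classes picked consecutively are confounded, and require a new, interleaved harvest before any claim of divergence.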